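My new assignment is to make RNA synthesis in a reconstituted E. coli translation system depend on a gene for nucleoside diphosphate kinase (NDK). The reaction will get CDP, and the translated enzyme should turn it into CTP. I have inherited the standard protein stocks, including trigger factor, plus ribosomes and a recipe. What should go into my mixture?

Just skipping purified NDK would leave host enzyme hidden in my stocks. Above all, I should omit trigger factor, which is dispensable and can retain high NDK activity despite stringent repurification. I'll give the remaining proteins two affinity passes with high salt and nonionic detergent, and wash the ribosomes twice with salt and detergent before exchanging their buffer. I expect to lose some translation yield. Since this advice rests on one laboratory's preparations, I'll assay residual NDK activity myself and confirm that RNA synthesis responds to NDK mRNA.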